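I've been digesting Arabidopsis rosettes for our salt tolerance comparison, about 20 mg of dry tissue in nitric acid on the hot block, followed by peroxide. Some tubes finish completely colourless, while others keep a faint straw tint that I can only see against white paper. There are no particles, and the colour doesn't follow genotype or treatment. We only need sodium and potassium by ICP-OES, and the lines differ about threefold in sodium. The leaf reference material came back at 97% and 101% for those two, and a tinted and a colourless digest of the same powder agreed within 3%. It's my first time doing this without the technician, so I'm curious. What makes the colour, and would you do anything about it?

The tint is most likely a trace of organic matter that survived digestion. Nitric acid turns aromatic compounds in proteins and phenolics into yellow nitrated products, which are hard to destroy at hot block temperatures. Dissolved nitrogen dioxide can contribute too, and small differences in heating or peroxide explain the variation between tubes.

I wouldn't do anything about it. Sodium and potassium dissolve readily without complete oxidation, your recoveries are excellent, and a 3% difference is negligible beside a threefold effect.

If you ever want them paler, cool the tubes, add another 0.1 to 0.2 mL of peroxide and reheat for about 15 minutes, treating the blanks alike. These ones are ready to make up to volume and run.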